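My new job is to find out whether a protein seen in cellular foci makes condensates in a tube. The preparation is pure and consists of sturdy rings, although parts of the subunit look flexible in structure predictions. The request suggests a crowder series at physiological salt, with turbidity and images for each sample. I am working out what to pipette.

I must dissociate the rings with urea before adding any crowder or salt, and keep them dissociated in the finished mixture. Ring formation can bury the very segments that drive condensation. The suggested series might therefore yield irregular clumps from a protein quite capable of making droplets.

How much urea should stay? About 3 M is a first guess, though it derives from just one protein. My own titration must show where particle size falls by light scattering while circular dichroism still reports a folded core. I will work at the bottom of that window, because urea opposes condensation, and abandon the approach if there is no window.

For 3 M, I can mix 20 µL of protein in 4 M urea with 20 µL of double-strength crowder and salt in 2 M urea, both buffered. After fifteen minutes I will look for spheres, comparing samples lacking urea, lacking crowder and salt, or lacking all three.

Then I want a mutant that cannot assemble. If it gives droplets without urea, free subunits are the likely explanation. The cellular foci will still need their own evidence.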